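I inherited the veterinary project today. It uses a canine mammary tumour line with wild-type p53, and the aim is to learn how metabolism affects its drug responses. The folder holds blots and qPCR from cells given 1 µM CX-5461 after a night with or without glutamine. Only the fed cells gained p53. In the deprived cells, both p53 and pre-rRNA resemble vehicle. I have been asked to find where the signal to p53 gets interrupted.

The pre-rRNA never fell in the deprived cells, so I have no evidence of a signal to interrupt. That dose can stop working without glutamine, and I shouldn't blame translation, since uL5 and uL18 synthesis can carry on.

I need an effective concentration in that medium first. I'll run vehicle, 1, 3 and 10 µM for 8 hours in both media, scaling each to its own vehicle. Roughly 10 µM can recover both responses in colorectal cells, but dog cells need their own check. I'll look downstream only if precursor drops without p53 rising.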